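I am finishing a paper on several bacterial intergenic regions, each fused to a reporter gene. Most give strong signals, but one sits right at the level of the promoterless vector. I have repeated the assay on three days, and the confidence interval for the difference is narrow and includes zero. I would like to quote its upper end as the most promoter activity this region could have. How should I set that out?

That interval cannot serve as an upper limit, because the vector's background may differ from your construct's. Inserted DNA can cut read-through or change reporter translation, leaving room for a real promoter to bring the total back to the vector's level. Your strong fusions are barely affected, but this one needs its own control.

Find its candidate −10 elements on both strands, ideally from mapped starts. Disable each with one base change, such as A to T at −11 for sigma-70, leaving length, junctions and regulator sites alone. If several face the reporter, mutate them individually and all together.

Run every construct and the vector side by side. Report the intact mean minus the fully mutated mean, combining the standard errors of independent cultures as √(SE₁² + SE₂²).

A repeatable decrease on mutation shows activity, which you can check by looking for loss of the expected transcript in vitro. Otherwise, say that none was detected from those elements in these conditions. If you must submit without mutants or transcript evidence, describe weak activity as unresolved and omit the limit.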